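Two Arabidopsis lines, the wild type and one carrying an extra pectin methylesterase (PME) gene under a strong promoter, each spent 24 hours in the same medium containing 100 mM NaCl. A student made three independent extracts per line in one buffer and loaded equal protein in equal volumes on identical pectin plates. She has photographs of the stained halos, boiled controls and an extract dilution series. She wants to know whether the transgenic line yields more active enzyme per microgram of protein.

A halo reflects both how much enzyme enters the well and how fast that enzyme works in the gel. Write the activity approximately as A = E × k, where E is the amount of active enzyme and k is its rate under the gel's conditions.

On identical plates, the ionic contribution to k is shared. That causes trouble when a treatment acts through the enzyme's surroundings, as salt appears to do. Extraction removes the difference, and one must add salt to the gel and examine the walls to detect it.

Here both lines received the same salt, and they differ by a gene intended to raise E. A difference in abundance survives extraction, so the ordinary comparison is appropriate.

The student should confirm that the boiled controls give no halos, then measure the other halo areas. She should convert these to relative activities with her dilution series and calculate A(transgenic)/A(wild type), treating each independent extract as a replicate. A ratio reliably above one means that the transgenic line yields more extractable PME activity.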